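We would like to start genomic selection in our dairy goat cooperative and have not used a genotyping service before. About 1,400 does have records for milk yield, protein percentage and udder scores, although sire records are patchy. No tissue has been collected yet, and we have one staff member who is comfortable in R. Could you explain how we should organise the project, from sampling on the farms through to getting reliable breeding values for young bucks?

I would genotype the recorded does and all available bucks on a goat SNP chip of about 50K to 70K, then use single-step GBLUP, which combines records, pedigree and genotypes. Allow about a year for the first rankings.

- Clean the records first. Give each animal a unique ID, and assemble herd, kidding date, parity and test dates. Check that herds share sires, since those links help separate genetics from management.
- Choose the laboratory before sampling. Ask for a quote covering kits, extraction, parentage and raw genotypes, and confirm that you own the data. Ask about alpha-s1 casein testing too.
- Collect ear tissue in barcoded tubes, scanning tube and ear tag together. Send a pilot of 96 samples, including a few duplicates. Sample bucks and does due for culling first, and include stored semen from past sires.
- Check the genotypes in PLINK. Usual filters are call rates of 90 to 95 percent and minor allele frequency above 1 to 5 percent. Then recover missing sires from the genotypes, which works where the sire was sampled.
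- Run the evaluation in BLUPF90, checking its licence terms, with R for data preparation. Fit herd-year-season, parity and age, plus breed if mixed, and a permanent environment effect for repeated records. Hire a quantitative geneticist to review the first run.
- Validate by hiding the youngest does' records and comparing genomic with pedigree predictions.
- Genotype buck kids in their first weeks, and rank them on an economic index of all three traits.

Expect moderate accuracy for young bucks, perhaps 0.4 to 0.6, and better for protein percentage than for yield. Use a team of eight to ten from different families to spread the risk and limit inbreeding, and add each year's recorded does to the reference.

If money is tight, sample everyone but start by genotyping the bucks and best-recorded does. If a national evaluation covers your breed, joining it will probably beat working alone.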